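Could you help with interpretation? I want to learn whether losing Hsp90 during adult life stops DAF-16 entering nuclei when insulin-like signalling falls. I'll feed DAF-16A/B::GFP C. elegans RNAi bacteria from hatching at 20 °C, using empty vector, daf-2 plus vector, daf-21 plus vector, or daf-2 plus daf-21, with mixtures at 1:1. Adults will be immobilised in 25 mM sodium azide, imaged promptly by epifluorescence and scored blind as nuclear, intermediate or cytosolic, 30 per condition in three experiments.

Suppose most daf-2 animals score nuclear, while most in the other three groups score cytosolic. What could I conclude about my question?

Your score reflects where DAF-16::GFP sits at imaging, which depends on insulin-like signalling, stress and the cell's history. Azide can drive nuclear entry, but prompt imaging and cytosolic vector controls make that a minor concern.

Timing matters much more. Feeding from hatching depletes Hsp90 throughout larval growth, when it supports many signalling proteins and gonad development. Substantial knockdown commonly produces abnormal or sterile adults, and reproductive signals themselves influence intestinal DAF-16. If adult Hsp90 were entirely dispensable for nuclear entry, animals altered during development could still give your result. Cytosolic GFP with daf-21 alone cannot exclude this, because those animals have no stimulus for entry.

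Cytosolic GFP is also what you would see if daf-2 silencing weakened in the double treatment. Your vector mixture matches bacterial dose, but not competition from a second gene's double-stranded RNA or any effect of Hsp90 loss on silencing. Partial weakening is plausible and could shift a categorical score.

You could conclude that daf-21 RNAi from hatching suppresses the nuclear accumulation produced by daf-2 RNAi, but not that losing Hsp90 in adulthood does so. To test that, raise reporter animals carrying daf-2(e1370) at 15 °C on vector, then start daf-21 or vector RNAi in young adults. Allow roughly two to three days, confirm depletion, and shift both to 25 °C alongside daf-2 wild-type controls. Failure to accumulate nuclear DAF-16 then would support an adult requirement.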